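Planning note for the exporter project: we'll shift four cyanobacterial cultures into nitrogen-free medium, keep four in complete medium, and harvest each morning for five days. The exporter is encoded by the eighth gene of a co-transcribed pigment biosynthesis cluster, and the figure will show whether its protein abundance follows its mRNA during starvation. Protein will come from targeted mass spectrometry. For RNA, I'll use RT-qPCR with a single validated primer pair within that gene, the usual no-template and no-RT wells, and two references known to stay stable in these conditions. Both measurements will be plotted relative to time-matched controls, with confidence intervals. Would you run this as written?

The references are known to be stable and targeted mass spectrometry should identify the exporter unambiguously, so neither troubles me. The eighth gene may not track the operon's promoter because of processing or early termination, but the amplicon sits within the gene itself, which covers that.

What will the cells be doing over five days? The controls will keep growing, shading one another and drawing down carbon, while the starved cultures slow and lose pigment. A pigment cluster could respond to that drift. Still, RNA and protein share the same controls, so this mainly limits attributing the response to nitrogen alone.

Is one primer pair enough, then, for what the figure will say? The figure asks whether the exporter protein follows the exporter mRNA. The amplicon lies in that coding sequence and the peptides come from its product, so both curves describe the same gene. Nothing is being used as a proxy for anything else.

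That would change if I wanted the eighth gene to stand for the pigment cluster. Being transcribed together doesn't guarantee a shared response, and a transport gene's RNA could rise during starvation while the synthesis genes fell. I would then need to measure the genes separately and assay the pigment. Here, even that much disagreement would leave my comparison intact, since the exporter is translated from its own coding region whatever happens upstream.

The remaining design fits the question. Harvesting each morning holds the time of day steady, five days gives room to see protein lagging behind RNA, and four cultures per condition support the confidence intervals. The no-RT and no-template wells cover genomic DNA and contamination.

I would run it as written, with the single validated primer pair and the two stable references. I'd plot both measurements against their time-matched controls and describe the result as the behaviour of the exporter's mRNA and protein.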